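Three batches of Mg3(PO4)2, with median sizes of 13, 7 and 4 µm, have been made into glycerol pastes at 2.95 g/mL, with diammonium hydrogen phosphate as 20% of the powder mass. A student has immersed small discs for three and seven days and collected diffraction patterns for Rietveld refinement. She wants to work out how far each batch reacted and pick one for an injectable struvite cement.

Refinement reports shares of crystalline mass, which includes captured water. Struvite binds six waters and dittmarite only one, so equal reaction can give very different percentages. Count magnesium instead.

Dividing each weight fraction, w, by its molar mass gives relative moles:

P = w(struvite)/245.4 + w(dittmarite)/155.3 + w(newberyite)/174.3

R = w(residual powder)/262.9

Every product contains one magnesium and the starting powder contains three. Ignoring amorphous material, conversion is therefore P/(P + 3R).

Surface area alone would favour the 4 µm batch. However, all the water must enter from the bath, and fine grains apparently obstruct it, even in small discs. Expect similar conversion, with dittmarite almost entirely replacing struvite at the fine end. This expectation rests on one recipe, so compare both conversion and hydrate proportions at your two time points.

For struvite, choose the 13 µm batch. To make it inject more easily, blend it 3:1 with the 4 µm batch, which probably improves packing at some cost in struvite. Milling everything finer can roughly double the force. Measure plateau force in the intended syringe, both fresh and after storage, because the blend can stiffen within weeks.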